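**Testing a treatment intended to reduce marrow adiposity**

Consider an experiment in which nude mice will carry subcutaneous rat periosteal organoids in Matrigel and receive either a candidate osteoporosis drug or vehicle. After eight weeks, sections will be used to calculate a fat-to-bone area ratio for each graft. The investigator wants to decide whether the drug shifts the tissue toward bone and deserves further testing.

The ratio is useful only if its numerator is fat. These grafts contain vacuoles that mimic adipocytes on H&E while staining negative for perilipin and Oil Red O, so a fall in clear area need not mean less fat. Persisting Matrigel is the favored explanation, but it remains an inference, and the spaces might contain undetected lipid.

The essential step comes before embedding. Keep part of every fixed graft for frozen sections, protected from ethanol, xylene and other lipid solvents. Process fatty marrow in the same way. Apply both stains to adjacent sections of graft and control, choosing a perilipin antibody reactive with rat and mouse.

Vacuoles positive for both are adipocytes. Lipid alone raises the possibility of oil cysts or fat necrosis, and double negatives with a working control are tallied separately as non-adipocytic spaces. Perilipin alone or a failed control requires reviewing the processing and repeating. Any claim about the implanted cells' fate also needs a donor marker such as RT1a.

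Divide confirmed adipocyte area by bone area, and judge the drug on that ratio.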